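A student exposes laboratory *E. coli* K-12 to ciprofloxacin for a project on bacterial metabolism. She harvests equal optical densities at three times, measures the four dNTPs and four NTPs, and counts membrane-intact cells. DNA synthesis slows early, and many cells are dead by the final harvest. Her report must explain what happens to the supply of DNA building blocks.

**1. Ciprofloxacin targets topoisomerases rather than ribonucleotide reductase. What does that predict?**

Production can continue while incorporation drops, so some dNTPs should accumulate modestly. The pyrimidines are likely candidates here. Published patterns disagree, however, so she should examine all four, starting with the earliest sample in which replication has slowed.

**2. Why could the obvious calculations suggest a shortage anyway?**

Dead cells can still scatter light after their nucleotides have escaped. Amounts per optical density may therefore sink even when intact cells are well supplied. Dividing by NTPs cancels that loss, but creates a false decrease if treatment raises NTPs within intact cells.

**3. What should she calculate, and how should she read it?**

She should begin with summed NTPs per intact cell. If treatment leaves that unchanged, she can use R = (dNTP/ΣNTP in treated cells) ÷ (dNTP/ΣNTP in controls). If it moves either way, she should use each dNTP per intact cell. Absolute amounts belong in the report too. Mostly increased pools weigh against starvation, several large decreases favor it, and one small dip proves little.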